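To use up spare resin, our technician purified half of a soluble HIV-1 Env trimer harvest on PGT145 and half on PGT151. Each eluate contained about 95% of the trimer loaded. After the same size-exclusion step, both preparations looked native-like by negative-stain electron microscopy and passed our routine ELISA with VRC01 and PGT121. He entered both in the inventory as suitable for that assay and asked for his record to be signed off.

The record can be approved. The question to ask about a change of antibody column is whether it changes which molecules end up in the tube. Env carries many variable glycans, and a column that keeps only a subset can shift binding well outside its own footprint. For instance, PGT145 selection can leave material with less CD4-site and V3-glycan binding than PGT151 selection does. Native-like micrographs would not exclude that.

Here, however, each column returned about 95% of the trimer from a shared harvest. The two products must therefore consist of almost the same population, leaving little room for selection. Any shift should be small, and the ordinary ELISA check is adequate for the intended use.

He should measure the final concentrations, freeze aliquots, note the resin and recovery on each lot sheet, and use either lot with the usual plate controls. A full Fab titration panel and site-specific glycan analysis are unnecessary. The question would be worth reopening if a new construct or cell line left substantial trimer unbound.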